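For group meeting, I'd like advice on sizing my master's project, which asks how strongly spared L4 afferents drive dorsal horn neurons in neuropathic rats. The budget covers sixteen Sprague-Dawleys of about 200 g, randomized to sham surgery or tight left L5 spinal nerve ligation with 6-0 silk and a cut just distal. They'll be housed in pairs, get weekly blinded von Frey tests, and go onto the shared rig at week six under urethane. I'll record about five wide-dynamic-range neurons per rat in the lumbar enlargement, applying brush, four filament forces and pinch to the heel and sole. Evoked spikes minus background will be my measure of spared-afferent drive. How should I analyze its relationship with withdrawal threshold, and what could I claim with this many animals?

We have about eighty neurons but only sixteen independent animals, each with one final withdrawal threshold. More cells would sharpen each rat's mean without adding rats. Eight per group gives reasonable power for a difference of about 1.5 standard deviations, and sixteen for a correlation near 0.65. A pooled correlation could also arise simply because surgery shifts both measures.

Before sizing anything, though, can we call those spikes spared-afferent drive? That assumes L5 stays disconnected. Its ganglion survives, and a ligature with an adjacent cut leaves a distal stump that sprouts may reach. At two or three millimeters a day, axons couldn't reach the paw in one week, but in six they might, arriving first at the heel. We can't be sure how much would reconnect, but recovered L5 input would look just like strengthened L4 input. Our shams have a working L5 anyway, so their responses already mix the two.

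Urethane and pair housing apply to both groups and worry us less, while blinding protects the thresholds. Subtracting background removes ongoing firing but can't identify which root carried an evoked response. Recording earlier would avoid regrowth, but would abandon the chronic time point and leave the shams unmatched.

So we keep sixteen rats and week six, and cut the left L5 dorsal root in every animal during the laminectomy, allowing a fixed hour before recording. We accept that this also removes ongoing L5 input that may have influenced behavior. We'll model evoked spikes by group and stimulus, with neurons nested within rats, then regress log threshold on each rat's mean filament response with group included. We could claim a large change in drive from spared roots, predominantly L4, while its relationship with threshold would remain exploratory.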